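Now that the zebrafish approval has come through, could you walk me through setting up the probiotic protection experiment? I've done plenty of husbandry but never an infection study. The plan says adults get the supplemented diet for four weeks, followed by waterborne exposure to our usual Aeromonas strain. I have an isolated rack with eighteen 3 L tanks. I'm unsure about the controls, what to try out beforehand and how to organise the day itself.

I'd run four groups, with six tanks each for challenged fish on the control and probiotic diets, and three each for sham-exposed fish on those diets. Stock about ten adults per tank, balanced for sex and size, and randomise tanks to diets, since the tank is your replicate. Give control feed the same coating without probiotic, at the same ration of about 2 to 3% of body weight daily. Shared recirculation would spread both organisms, so use flow-through or static tanks with daily water changes and ammonia checks.

Pilot the challenge before starting the diets, because healthy adults often resist waterborne Aeromonas. Relate optical density to plate counts, then try your lab's usual concentration and tenfold either side, plus a sham, with about ten fish each. Without a house protocol, 10^6 to 10^8 CFU/mL for around five hours at 28°C is a reasonable starting range. Aim for 50 to 70% of controls reaching your endpoint, and repeat the best condition. If few sicken, use bacterial load as the readout, or a standardised skin abrasion if approved. Also plate the feed when fresh and after storage to confirm the probiotic survives.

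The day before, stop feeding, start a fresh culture from a plate streaked from frozen stock, and label everything with blinded codes. On the day, wash the cells and prepare one suspension in system water, then divide it into one aerated bath per tank. Handle shams first with separate nets, alternate the diets, and stagger starts by five minutes. Plate the baths at the start and end, rinse the fish in clean water and return them. Wear gloves, as Aeromonas infects cuts, and disinfect all wastewater. A rehearsal with plain water is well worth the hour.

Start early, since disease can appear within hours. Check that evening, at least three times daily for three days, then twice daily to day ten, resuming the assigned diets the day after exposure. Euthanise fish at your written endpoints and culture kidney to confirm the cause. Analyse time to endpoint with a Cox model that accounts for tank.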